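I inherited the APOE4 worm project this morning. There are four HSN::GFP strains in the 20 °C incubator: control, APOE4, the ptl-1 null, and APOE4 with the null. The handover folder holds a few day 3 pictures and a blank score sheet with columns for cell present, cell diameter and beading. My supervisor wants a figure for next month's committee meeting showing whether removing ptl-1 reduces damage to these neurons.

I need a measure that follows egg-laying failure. Diameter won't do, because the null alone makes the soma look bigger and dimmer without causing more bagging. Beading and loss may be informative by day 3, but they don't appear reliably. This sheet would also pass a continuous, badly kinked axon as healthy. I might have taken that for a guidance error myself, yet in APOE4 worms such shapes accumulate during adulthood. I'm adding a column for proximal axon path.

I'll need fresh animals, all on FUdR from mid-to-late L4. Otherwise hatched larvae could push the neuron around, and skipping those mothers would lose my worst cases. Their siblings will stay off the drug for bagging counts.

On adult day 3, I'll photograph 80 to 100 per strain and have someone mask the filenames. I'll first study the short stretch from soma to vulval muscles in controls. A little over half should run forward and then turn squarely ventral, and the rest should drop straight down. Both are fine. An additional right angle, an odd stretch at about 45° or a forward hook gets marked abnormal.

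The main panel will show abnormal axons over scored axons, with a chi-squared comparison. I'll trace lengths too, expecting affected paths to run longer.

Blebs, beads and missing processes or cells get their own blind tally. Since APOE4 and the null each weaken the GFP signal, I won't call a cell absent until I've looked under DIC.

Do my scores mean anything? The shape criteria come from just one lab's qualitative work, so I'll check that each tally orders the strains as sibling bagging does, with the null alone near control. That still won't tell me about function in any single worm.

Finally, I'll image L4s and day 1 adults and measure soma distances to the vulva and cord. Larval defects or misplaced somas would suggest development. If those look normal, my legend will say "age-related axon dysmorphia" and make no claim that kinked cells are dying.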